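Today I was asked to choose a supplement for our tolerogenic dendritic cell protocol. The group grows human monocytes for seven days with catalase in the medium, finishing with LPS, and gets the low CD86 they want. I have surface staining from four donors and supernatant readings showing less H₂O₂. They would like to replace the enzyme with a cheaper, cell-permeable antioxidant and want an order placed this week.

That swap assumes catalase lowers oxidants inside the cells. Days of external scavenging can instead raise the intracellular signal, apparently because cells produce more, so a permeable antioxidant could undo our phenotype. The evidence is thin, so I'll check first. I'll measure medium H₂O₂ and background-subtracted CellROX in the same cultures, grown with and without catalase, each with vehicle or MitoQ titrated to lower the signal while preserving viability. If catalase brightens the cells and MitoQ restores CD86, I'll advise against the swap. If MitoQ mimics catalase, it is worth pursuing.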